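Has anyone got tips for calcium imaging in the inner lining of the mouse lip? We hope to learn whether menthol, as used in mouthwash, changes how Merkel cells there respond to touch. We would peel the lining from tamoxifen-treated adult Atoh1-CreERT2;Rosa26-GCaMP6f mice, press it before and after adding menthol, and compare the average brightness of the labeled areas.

I would begin with VGLUT3-Cre driving GCaMP6f. In adult hard palate and gums, your cross mainly marks non-Merkel cells, and these can be pressure-responsive. That is not established for lip lining, but if it holds, a menthol effect could come entirely from other cells.

Check the new cross in lip whole mounts with GFP and keratin 8 antibodies. Score clustered and scattered cells separately, since in gums only the clusters are reliable. Then compare individual cell bodies before and after menthol, using only groups in which at least about 90% of cells contain keratin 8.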